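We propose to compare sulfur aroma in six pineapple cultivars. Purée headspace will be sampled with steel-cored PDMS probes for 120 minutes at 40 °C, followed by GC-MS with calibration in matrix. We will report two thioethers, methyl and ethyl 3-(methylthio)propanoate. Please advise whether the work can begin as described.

Review. I considered whether preparation could alter the compounds being counted, since reactive groups invite side reactions. A dye aimed at a blocked cysteine, for instance, ends up on a protein's amines after long incubation. Steel-cored probes, even carbon-coated ones, can lose methanethiol and may inflate polysulfides, possibly by oxidation. The evidence is divided, so a thiol project should check with a methanethiol-only spike and try a thin film with one glass-jacketed PDMS bar (static headspace, 150 minutes, 40 °C, desorbed together).

That reaction consumes free thiols and makes sulfur–sulfur bonds. Both of your targets are stable sulfides with neither feature, and for such compounds a 120-minute PDMS extraction is adequate. Begin as described.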